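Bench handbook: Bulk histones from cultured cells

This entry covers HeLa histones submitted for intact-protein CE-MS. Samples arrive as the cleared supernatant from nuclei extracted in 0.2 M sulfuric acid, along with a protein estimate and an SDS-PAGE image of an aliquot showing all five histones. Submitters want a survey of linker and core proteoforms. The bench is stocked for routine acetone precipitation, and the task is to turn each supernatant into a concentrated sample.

Histone spectra can reflect the pH at which the protein met acetone. In basic SDS gel eluates, acetone can cause H1 loss and +98 Da satellites even on ice, the satellites probably arising from base-driven solvent condensation. Those samples need about 25% trichloroacetic acid. These supernatants are in sulfuric acid, so proceed with acetone as usual.

1. Add about ten volumes of cold acetone directly to the extract, because histone sulfates are poorly soluble in the mixture.
2. Hold the tube at −20 °C overnight to give the precipitate time to form.
3. Centrifuge at 4 °C and remove the liquid gently, since protein may coat the tube wall.
4. Rinse twice with cold acetone to remove residual acid, which would interfere with analysis.
5. Air-dry, dissolve in water, and vacuum-dry, so that no acetone is carried into the sample buffer.
6. Dissolve in sample buffer and compare a portion with the input on a gel, because any pellet can be lost or incompletely dissolved.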